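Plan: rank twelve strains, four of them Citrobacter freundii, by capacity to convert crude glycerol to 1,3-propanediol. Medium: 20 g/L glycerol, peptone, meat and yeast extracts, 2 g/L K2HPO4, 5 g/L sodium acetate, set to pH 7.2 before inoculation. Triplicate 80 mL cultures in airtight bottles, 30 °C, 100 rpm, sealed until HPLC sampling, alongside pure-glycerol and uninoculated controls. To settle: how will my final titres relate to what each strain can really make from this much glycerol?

Let's start with the glycerol: 20 g/L is about 217 mM. Once the bottle's oxygen is used up, we have two branches. One dehydrates glycerol to 3-hydroxypropionaldehyde and reduces that to the diol. The other oxidises glycerol to supply ATP and the necessary NADH, leaving acetate, formate, lactate and some ethanol. At a rough yield of 0.5–0.65 mol per mol, complete conversion would give us 8–11 g/L of diol.

But we cannot make that without making acid, roughly 60–120 mM of it. Against this we have only 11.5 mM phosphate and modest help from the peptone and extracts. The acetate buffers mainly below pH 5.5, where it becomes increasingly the undissociated acid that enters and inhibits cells. Sealing also retains carbon dioxide. We can probably absorb only a few tens of millimolar acid before approaching pH 5, where Citrobacter ferments glycerol poorly. So we should expect many cultures to stall with substrate left, and sampling only at the end hides when that happened.

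Could we lose material elsewhere? The diol is barely volatile and stays in the supernatant. Some carbon may stop at the toxic aldehyde, reinforcing the stall, but that depends on the strain, whereas acid production is unavoidable. Our pure-glycerol controls will acidify too, so agreement with crude glycerol would not show that either reached capacity.

Our titres will therefore probably underestimate capacity, plausibly by half or more in acid-sensitive strains. The ranking will partly reflect acid tolerance and diol made per unit of acid, and may change under pH control. We should hold pH near 7 with base, or use roughly 150–200 mM MOPS after checking tolerance, and measure pH, residual glycerol and acids over time. Low pH with leftover glycerol marks a titre as a lower bound, and we should confirm the ranking in pH-controlled vessels.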